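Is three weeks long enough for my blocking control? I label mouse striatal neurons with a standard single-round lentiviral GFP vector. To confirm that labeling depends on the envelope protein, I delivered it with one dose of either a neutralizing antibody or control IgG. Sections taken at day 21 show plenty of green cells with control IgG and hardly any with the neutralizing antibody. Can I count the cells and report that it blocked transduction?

Yes. Early readings mislead when a replicating neurotropic virus survives one antibody dose. It can rebound two to three weeks later and kill after two months or more, so those experiments need months of observation. That pattern varies across labs and needs checking in each infection model. Your vector is single-round, so it cannot multiply and spread once the antibody fades. Count GFP-positive cells blind in matched sections, average within each mouse, and compare the groups as usual. Report the reduction in transduction with a confidence interval.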